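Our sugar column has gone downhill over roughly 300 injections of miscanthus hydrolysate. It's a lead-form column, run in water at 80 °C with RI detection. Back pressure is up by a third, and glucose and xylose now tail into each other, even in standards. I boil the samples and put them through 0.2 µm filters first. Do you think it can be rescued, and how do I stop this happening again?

It may well be partly recoverable. The likeliest cause is inlet fouling by lignin-derived phenolics and residual protein, which boiling and filtering don't fully remove. Next are sample salts: sulfate precipitates with the lead, while citrate and other buffers strip it. A void in the bed is less likely and usually means replacement.

First remove any guard and inline filter and inject a clean standard. If pressure and resolution recover, just replace those. Check too that the oven really reaches 80 °C, since a cool column gives both higher pressure and broader peaks.

If it's the column, reverse it if the manufacturer allows, disconnect the detector and flush overnight with degassed water at 0.1 to 0.2 mL/min and 80 °C. Follow with the manual's organic wash, usually dilute acetonitrile, observing its solvent limit. If pressure falls but resolution stays poor, especially with shortened retention times, suspect lead loss and use the manufacturer's lead nitrate regeneration, collecting the effluent as toxic waste. Never use sulfuric acid or sodium hydroxide. If peaks still tail or split after that, buy a new column.

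For prevention, fit a deashing guard with both cation and anion cartridges, outside the oven. Dilute samples as far as sensitivity allows, remove protein with a rinsed 10 kDa spin filter, and pass dark samples through polymeric reversed-phase SPE to catch phenolics. If they contain sulfuric acid, first neutralise to pH 5 to 6 with calcium carbonate, let them settle and filter. Put a sugar standard through the whole cleanup to check recovery. Log pressure and glucose/xylose resolution with each batch, and change guards at the first drift.

If you mainly need glucose and xylose, consider a hydrogen-form column in 5 mM sulfuric acid at 0.6 mL/min and 60 °C. It tolerates hydrolysates much better. Galactose and mannose coelute with xylose, but both are minor in miscanthus.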